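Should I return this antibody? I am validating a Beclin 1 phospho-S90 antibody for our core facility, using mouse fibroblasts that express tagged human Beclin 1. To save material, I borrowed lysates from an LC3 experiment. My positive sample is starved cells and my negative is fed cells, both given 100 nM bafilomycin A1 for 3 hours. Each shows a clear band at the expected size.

Keep it for now, because your negative may be a true positive. That bafilomycin treatment can trigger S90 phosphorylation despite full nutrition. Make fresh fed and starved lysates without the inhibitor, and compare their ratios of phospho-S90 to total Beclin 1. Test specificity with the S90A mutant, which should lack the tagged phospho band. The drug effect is known from a few human cancer lines, so check your fed fibroblasts with and without it. If a 1-hour pretreatment with 5 mM N-acetylcysteine prevents the rise, reactive oxygen species are the likely cause.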